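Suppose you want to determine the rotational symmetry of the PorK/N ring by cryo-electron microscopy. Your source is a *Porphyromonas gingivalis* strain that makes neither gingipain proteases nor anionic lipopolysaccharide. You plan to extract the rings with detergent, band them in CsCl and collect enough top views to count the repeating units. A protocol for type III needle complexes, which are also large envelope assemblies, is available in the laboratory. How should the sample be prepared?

Counting subunits is much easier when most particles on the grid are rings, and the choice of isolation protocol matters greatly. The needle-complex protocol adds lysozyme before lysis. In at least one strain of this type, it leaves PorK and PorN as minor components among OmpA-like proteins. When the rings are instead extracted first, then digested and washed, they dominate their gradient fraction.

1. Lyse the cells on ice for 45 min in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% dodecyl maltoside (DDM), with protease inhibitors and Benzonase.
2. Remove debris at 10,000 × g for 25 min.
3. Centrifuge the supernatant at 142,000 × g for 40 min.
4. Resuspend the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM and 5 mM EDTA, with protease inhibitors. Add lysozyme to 0.5 mg/mL and incubate at 37 °C for 15 min.
5. Repeat the 40 min spin at 142,000 × g and keep the pellet.
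6. Resuspend in 10 mM Tris, 500 mM NaCl, 5 mM EDTA and 1% DDM. Band in 30% w/v CsCl at 214,200 × g for 17 h.
7. Dilute the fractions in the same buffer with 0.5% DDM, and collect the rings at 543,200 × g for 30 min.

Steps 4 and 5 are the heart of the procedure. The benefit may come from the digestion or from the warm wash, so retain both.

Identify gel bands by mass spectrometry, because some OmpA-like proteins run near 40 and 60 kDa, close to PorN (45 kDa) and PorK (60 kDa). Expect some aggregates and no PorL or PorM. The rings come out paired in DDM, which may be an artefact. Freeze grids from the fraction richest in confirmed PorK and PorN, and report the symmetry per single ring.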